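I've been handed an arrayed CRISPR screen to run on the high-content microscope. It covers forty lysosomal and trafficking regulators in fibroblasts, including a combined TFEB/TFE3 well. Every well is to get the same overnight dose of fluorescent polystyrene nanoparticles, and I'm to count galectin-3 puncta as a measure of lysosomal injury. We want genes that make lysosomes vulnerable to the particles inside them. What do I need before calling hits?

Wells given one dose can end up holding very different amounts. Mouse fibroblasts without TFEB and TFE3 can accumulate less dextran even in full medium, and can come through an oxidized cholesteryl ester treatment with neither added cholesterol nor swollen lysosomes. My own view is that the lipid barely enters them. Uptake findings vary with the lab, though, and I can't assume they extend to polystyrene or my other targets, so I need my own measurement.

Ranking on puncta alone would score a nearly empty cell as resistant. I'll therefore wash the wells and record intracellular particle fluorescence per cell at the endpoint, subtracting vehicle background. Dextran can go on a sister plate, but the particle signal decides, since different cargoes needn't track together.

Wells with few puncta and a normal particle content can go forward. For those low in both, I'll try a grid of higher doses and several times, looking for loads shared with the controls. I'll call those genes hits only if they still give fewer puncta at the same particle content.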